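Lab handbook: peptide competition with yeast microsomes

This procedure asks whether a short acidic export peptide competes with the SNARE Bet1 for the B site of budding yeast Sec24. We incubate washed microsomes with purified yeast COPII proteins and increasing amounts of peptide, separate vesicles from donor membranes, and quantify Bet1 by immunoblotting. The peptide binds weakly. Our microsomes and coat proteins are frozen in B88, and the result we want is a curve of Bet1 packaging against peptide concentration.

Most people would thaw the stocks and titrate the peptide straight into B88. That supports routine budding, but it supplies over 150 mM acetate. The B site grips carboxylates with clustered arginines, which acetate can also bind, so both Bet1 capture and the peptide's effect may look weaker than they are.

1. Replace potassium acetate with KCl and magnesium acetate with MgCl2. This is the change that matters most. The established mammalian recipe is 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. For yeast microsomes, keep your usual sorbitol and confirm that they still bud.
2. Wash and resuspend the thawed microsomes in this buffer, and exchange the coat proteins into chloride. Otherwise, each addition brings the competitor back.
3. Check the peptide's counterion, because peptides are often sold as acetate salts. Use the chloride form and balance added salt with NaCl, so that only the peptide varies.
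4. Add coat, GTP, ATP and an ATP-regenerating system, and incubate briefly at your usual yeast temperature. Mammalian amounts and timings may not transfer.
5. Run a Sec24 B-site mutant in parallel. It tells you how much Bet1 signal remains when the site is fully disabled.
6. Divide Bet1's treated/control ratio by the mean ratio of several cargoes known to be independent of the yeast B site, and check that those agree. This separates lost capture from lost vesicles.
7. Include a reaction without coat and blot for a resident ER membrane protein to detect fragmentation. Avoid chaperones as markers, since blocking the site can increase their packaging.
8. Compare chloride with acetate at equal ionic strength, each with and without peptide. Acetate's affinity and its effect on budding have not been established, so this is how you learn how much it matters for your membranes.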